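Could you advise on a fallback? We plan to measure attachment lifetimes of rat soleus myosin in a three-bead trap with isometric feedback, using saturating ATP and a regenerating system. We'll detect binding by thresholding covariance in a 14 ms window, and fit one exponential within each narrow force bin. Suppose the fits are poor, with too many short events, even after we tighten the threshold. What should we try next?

Many people would blame changing nucleotide levels, but your regenerating system should hold those steady.

I would look at the assumption that whenever the readout changes, the molecule has changed state. A readout that makes short excursions of its own chops long dwells into shorter ones. If the excursions are full-sized, no threshold can reject them, and you need a second observable.

For cardiac myosin under feedback, covariance can reach the unbound level for a few milliseconds in mid-attachment, perhaps because a structural change shifts both beads together. I can only suspect the same of your preparation. It would shorten your lifetimes, and early fragments would land in the wrong force bins because their baselines were read under load. Adding another exponential could then give you a kinetic state that doesn't exist.

So next, overlay your event boundaries on the force of the motor bead, the one whose trap is steered. A real release should let force relax to the level of nearby long unbound stretches, whereas a false one should leave the load in place.

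If you find such interruptions, go back to the unfiltered candidates. Bridge each gap that is shorter than 28 ms, or twice your window, provided that force also never returns to baseline within it. Then discard events under 28 ms, recalculate forces, and refit with that dead time. Check how quickly force relaxes after clear detachments, too, since sluggish feedback could make you join a real release to a quick rebinding.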